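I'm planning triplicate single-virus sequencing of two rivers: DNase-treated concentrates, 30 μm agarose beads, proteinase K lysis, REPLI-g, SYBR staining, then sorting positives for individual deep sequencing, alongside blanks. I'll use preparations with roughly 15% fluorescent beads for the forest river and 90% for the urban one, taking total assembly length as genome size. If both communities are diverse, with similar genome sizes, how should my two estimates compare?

Your fluorescent fractions tell you how crowded the beads are. With random loading, the mean number of amplifiable genomes per bead is −ln(1 − p), where p is the positive fraction. That gives about 0.16 for the forest river and 2.3 for the urban one.

The main risk is shared beads. Among positives, about 8% of forest beads will hold multiple genomes, against about 74% of urban beads, averaging 1.08 and 2.56 genomes respectively. In diverse communities, those occupants will usually be unrelated, so their contigs add to the assembly length. Blanks won't reveal this, and DNase won't remove DNA protected by capsids.

Uneven REPLI-g amplification could shrink the effect by letting one genome dominate, but it would have to suppress nearly all the others to erase it. Deep sequencing should recover much of the minority material. DNA moving between beads is a smaller concern, since long genomes and branched amplification products are largely trapped in agarose, and your mostly dark forest beads argue against widespread transfer.

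Expect the urban estimate to be roughly twice the forest one, about 2.4 times with equal recovery per genome, even though the true sizes are similar. A true 50 kb would read as roughly 54 kb and 128 kb before losses from incomplete assembly. Dilute the urban concentrate about fourteenfold and re-encapsulate to reach 15% positives, or take both lower. Then screen for mixed beads and compare sizes using complete or near-complete individual genomes.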